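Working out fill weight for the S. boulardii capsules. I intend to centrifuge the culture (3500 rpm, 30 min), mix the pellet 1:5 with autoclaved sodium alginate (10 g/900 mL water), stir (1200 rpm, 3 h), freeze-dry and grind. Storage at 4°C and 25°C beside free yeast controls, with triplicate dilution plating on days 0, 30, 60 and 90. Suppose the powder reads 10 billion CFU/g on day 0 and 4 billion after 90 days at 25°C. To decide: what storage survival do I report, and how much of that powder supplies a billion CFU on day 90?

Let's imagine the capsules come up short although the plates and free yeast controls looked fine, and work backwards. Could three hours at 1200 rpm have killed cells? Yeast are small and have tough walls, so ordinary stirring is unlikely to do much damage. More importantly, we take the day 0 count after stirring, drying and grinding. Any deaths in those steps are already excluded from our baseline, and any injury that shortens shelf life shows up in the day 90 count. Neither makes our calculation wrong.

Could alginate hold cells together, so that several give one colony? We have no calcium cross-linking step, so the powder should dissolve with thorough rehydration. Dispersal would have to worsen substantially during storage to distort the ratio, and we have little reason to expect that.

We therefore report 4 billion divided by 10 billion, or 40% survival after 90 days at 25°C, a loss of about 0.4 log10 relative to the day 0 powder. One billion CFU divided by 4 billion CFU/g gives 0.25 g, so 250 mg of powder supplies the dose on day 90 under the tested storage conditions, before any manufacturing overage.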